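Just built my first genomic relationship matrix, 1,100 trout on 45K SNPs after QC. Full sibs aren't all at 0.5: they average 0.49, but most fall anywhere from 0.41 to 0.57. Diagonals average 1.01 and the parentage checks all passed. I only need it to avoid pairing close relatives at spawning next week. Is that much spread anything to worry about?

No, that spread is normal. Full sibs share half their genome only on average, because each inherits a different mix of parental chromosome segments. Your range suggests an SD of about 0.04, which is in line with expectation, and your diagonals and parentage checks look healthy too.

For next week:

1. Rank the possible pairs by relationship and choose the lowest. Expected offspring inbreeding is roughly half that value, and negative values just mean less related than average.
2. Exclude pairs above about 0.1, which removes full sibs, half sibs and many first cousins. Relax to 0.15 if you run short of mates.
3. Print three or four acceptable males per female, by tag number, since your first choice may not be ripe on the day.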